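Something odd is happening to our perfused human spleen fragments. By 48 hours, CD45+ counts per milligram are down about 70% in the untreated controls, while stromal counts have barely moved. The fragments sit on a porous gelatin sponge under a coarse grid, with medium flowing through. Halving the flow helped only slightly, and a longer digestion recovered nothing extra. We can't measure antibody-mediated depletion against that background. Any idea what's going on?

The leukocytes are most likely being washed out. Spleen releases cells very easily, and neither a porous sponge nor a coarse grid will hold them, while the anchored stroma stays put. Halving the flow leaves that exit open, and the longer digestion argues against poor recovery from the fragments.

To check, account for all the cells in one untreated chamber at about 4, 24 and 48 hours. Spin down the medium each time, and at the end rinse the tubing and digest the sponge separately with collagenase, since it may hold many of them. Count CD45+ cells with beads and a viability dye. Finding many live cells outside the tissue, especially early, settles it.

The other real possibility is death in place, as leukocytes are more fragile than stroma. That would show as nuclear debris and cleaved caspase-3 in 24-hour sections. If it is mainly central, cut fragments nearer 1 mm, and if it is widespread, shorten the time to culture. Expect to lose granulocytes regardless.

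For washout, drop the sponge and embed about four fragments in 300 µL of 0.5% agarose at 40°C, let it set, and keep perfusing. Agarose helps hold lymphocytes in tonsil and lymph node, but spleen may differ, so repeat the tissue and medium counts. Enclosing the fragments between 0.4 µm membranes also retains cells and still admits antibody. Compare both with static fragments on an insert at the air-liquid interface, and confirm with labeled antibody that it reaches the center.

For the depletion experiment, let the loosest cells shed for a few hours, take your baseline, then dose and read at about 24 hours. Count targets in both tissue and medium against an isotype control, so that release isn't scored as killing. Report them relative to a nontarget lymphocyte population too, since fragment weight changes as cells leave, and use a detection marker your antibody doesn't mask.

If the background stays high, use a splenocyte suspension from the same donor. You lose the architecture and some macrophages, but every cell remains countable.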